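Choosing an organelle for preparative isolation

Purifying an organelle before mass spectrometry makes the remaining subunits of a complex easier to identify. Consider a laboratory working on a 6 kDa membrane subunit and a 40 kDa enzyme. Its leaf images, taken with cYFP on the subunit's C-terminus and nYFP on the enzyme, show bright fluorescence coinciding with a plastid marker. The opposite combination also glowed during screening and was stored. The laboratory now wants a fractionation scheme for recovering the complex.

The subunit is smaller than either YFP fragment, and its location rests on a single arrangement of tags. A fragment of 9 or 18 kDa can obstruct delivery to one organelle while leaving bright fluorescence in another. A plastid preparation might therefore discard a real pool of the complex, together with any subunits peculiar to it.

Settle the location before designing the purification. First retrieve the stored combination and image both side by side against every candidate organelle marker, with negative and single-fluorophore controls. Having the lighter fragment on the subunit does not guarantee correct targeting. Next, repeat with the subunit tagged at its N-terminus. Finally, vary expression, starting from a total Agrobacterium OD600 of about 0.3 and imaging at three days, because excess protein can reach additional compartments or aggregate.

If every configuration indicates plastids alone, isolate plastids. Otherwise, retain each candidate fraction until detection of the untagged subunit resolves the disagreement. How often tags conceal a compartment is unknown, but these infiltrations cost little compared with proteomics on an incomplete sample.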